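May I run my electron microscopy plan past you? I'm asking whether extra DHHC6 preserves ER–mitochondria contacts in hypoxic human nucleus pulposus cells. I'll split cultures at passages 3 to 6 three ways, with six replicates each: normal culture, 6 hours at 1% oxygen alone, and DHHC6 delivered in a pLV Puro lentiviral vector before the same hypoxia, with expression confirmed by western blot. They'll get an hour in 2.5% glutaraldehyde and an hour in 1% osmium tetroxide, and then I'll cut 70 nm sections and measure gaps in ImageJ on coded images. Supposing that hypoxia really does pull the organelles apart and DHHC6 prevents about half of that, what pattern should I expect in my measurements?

I picture one of these cells first meeting the lentivirus. It experiences entry, integration and perhaps puromycin selection, none of which the other groups share. Could that mimic protection? The acute stress should fade over several days of recovery, and a lasting effect would have to close about half the hypoxic gap. I think that is unlikely, although an empty-vector hypoxia group is the way to attribute the rescue specifically to DHHC6.

Next the cell spends up to six hours at low oxygen, depending on how quickly its medium equilibrates, and then someone opens the chamber. Oxygen returns and HIF signalling decays within minutes. Would the contacts recover too? They are dynamic, but erasing hours of remodelling during a quick rinse seems unlikely, and glutaraldehyde arrests a monolayer rapidly. Prolonged trypsinisation and spinning in air would matter more, so I would fix in the dish immediately and scrape afterwards. From then on the cell cannot respond, and processing shrinkage should be similar across groups.

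Finally, I see only a slice of it. Oblique membranes blur gaps, and measuring only surviving close contacts would omit those that separated most. I would record the nearest ER distance for every sampled mitochondrion, plus the fraction of its perimeter within 30 nm of ER.

I expect the narrowest gaps in normal culture, the widest with hypoxia alone, and DHHC6 roughly halfway between, with contact coverage in the reverse order. Purely for illustration, means of 20 and 40 nm would put DHHC6 near 30 nm, with individual gaps overlapping broadly.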